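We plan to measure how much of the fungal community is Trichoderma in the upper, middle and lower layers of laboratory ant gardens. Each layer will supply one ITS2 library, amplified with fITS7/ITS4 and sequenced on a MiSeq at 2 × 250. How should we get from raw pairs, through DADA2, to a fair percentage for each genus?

Let genus g contribute N(g) raw pairs, of which a fraction r(g) survives filtering and merging. Its reported share is

p(g) = N(g)r(g) / Σ N(j)r(j),

where the sum covers all genera. Raw shares are preserved only when every genus has the same r.

Survival requires passing two tests. Each read's expected errors, Σ 10^(−Q/10) over its base qualities Q, must stay within the limit, and the denoised mates must agree where they overlap. Poor tails threaten both.

Trichoderma's median forward quality falls from roughly Phred 35 to 25 around base 125, a tenfold rise in error probability. Its untrimmed pairs almost all fail one test or the other. With r near zero, even a large N disappears, and the smaller denominator inflates every other genus.

The tails must therefore come off before either test:

1. Apply paired-end Trimmomatic with SLIDINGWINDOW:5:20 to all raw reads, cutting where five consecutive bases average below Phred 20.
2. Remove primers.
3. Run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.
4. Denoise and merge.

This brings Trichoderma's r to about 0.8. Calculate each layer's percentages from these counts.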